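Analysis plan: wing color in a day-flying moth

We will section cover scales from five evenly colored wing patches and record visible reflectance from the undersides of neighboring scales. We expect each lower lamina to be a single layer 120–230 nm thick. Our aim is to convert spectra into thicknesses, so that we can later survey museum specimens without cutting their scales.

Before converting any spectra, we will test the conversion against our sections. In Junonia and Precis butterflies, underside peaks and troughs can fall roughly 60 nm redward of an ideal film's, putting fitted thickness about 20 nm above sectioned thickness. Results differ between labs, and whether this moth shows the shift needs checking.

We will measure a known reference film on both instruments and fix any error. Each patch will contribute at least twelve thickness measurements from at least three scales. We will model a film in air with index 1.56, average over our thicknesses and illumination cone, and compare mean peak and trough positions with those measured.

Small differences scattered around zero will receive no correction. If they consistently run one way, we will fit our own thickness offset on three patches and test it on the other two, since this remedy is unproven. It cannot identify the true thickness, so we will report both estimates wherever they disagree. The museum survey will use the offset only if it improves agreement on the two reserved patches.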